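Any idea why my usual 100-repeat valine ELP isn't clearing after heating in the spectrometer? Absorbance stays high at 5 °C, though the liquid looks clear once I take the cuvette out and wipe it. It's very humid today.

It's almost certainly condensation on the outside of the cuvette. On a humid day, 5 °C is well below the dew point, so the windows fog and scatter light, which the instrument reads as absorbance. Since the liquid looks clear after wiping, your ELP has probably redissolved as usual.

The quickest check is to run a cuvette of buffer alone at 5 °C. If its absorbance climbs too, you have your answer. You can also wipe the sample cuvette and read it immediately, and a low reading that creeps back up over a minute or two means fog.

To fix it, flow dry nitrogen or dry air through the sample compartment, starting 10 to 15 minutes before cooling, and keep the lid shut. Warm the holder to room temperature and dry it first, as water collected there will wet the cuvette again. Fresh silica gel in the compartment helps somewhat if you have no gas line.

Without a purge, just stop cooling a few degrees above the dew point, which you can work out from the room's temperature and humidity. At 22 °C and 70% humidity, it's about 16 °C. A valine ELP of this length typically transitions at around 25 to 35 °C in PBS, depending on concentration, so 20 °C is usually cold enough to show reversibility unless you've added salt. You can also chill the sample on ice, then read it in the holder at 20 °C once the cuvette has warmed and been wiped.

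If the blank stays flat and the sample still reads high, look for bubbles formed during heating or a film of ELP on the inner windows. Tap out the bubbles, or leave the cuvette on ice for 15 minutes and mix gently, then read the liquid in a clean cuvette. Degassing the buffer prevents the bubbles next time.

Today's heating curve is probably usable if its starting baseline was flat, but repeat the cooling curve.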